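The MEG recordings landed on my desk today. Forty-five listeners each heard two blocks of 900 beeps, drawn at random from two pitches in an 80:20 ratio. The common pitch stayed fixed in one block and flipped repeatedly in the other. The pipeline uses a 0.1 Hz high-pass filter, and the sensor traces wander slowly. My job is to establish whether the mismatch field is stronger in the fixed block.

First I need to know how many beeps will reach each average. Demanding k identical predecessors gives about N(pᵏq + qᵏp) deviants from N beeps with probabilities p and q. For 900 beeps, the habitual k = 5 gives about 59, whereas k = 2 gives 144. I will confirm this against the stimulus logs.

Fifty-nine should reveal the mismatch field. However, the difference between blocks is smaller and carries about twice the error, and drift adds noise to magnetic recordings just as it does to EEG. I could get a handsome waveform and a false negative.

So I am fixing two as my primary minimum before looking at responses. A deviant is any pitch change following two or more matching beeps, and a standard is the third beep of a run. That should cut measurement error by about a third.

This choice rests on narrow EEG evidence, so I will rerun with five. A similar estimate with a wider interval would point to low power. I will also match preceding run lengths between blocks, in case local repetition explains the difference.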